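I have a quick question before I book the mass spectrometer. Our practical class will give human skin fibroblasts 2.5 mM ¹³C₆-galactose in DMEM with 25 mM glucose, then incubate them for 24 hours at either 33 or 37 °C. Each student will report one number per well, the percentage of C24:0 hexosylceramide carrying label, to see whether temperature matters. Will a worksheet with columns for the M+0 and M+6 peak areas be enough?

Yes, those two columns will do. You would need an M+12 column if the class were measuring lactosylceramide or GM3, which have two hexoses and, in these cells, usually carry label in both when they carry any. Hexosylceramide has a single hexose, so its labeled form is M+6. Ask the facility for the unlabeled singly charged precursor and the one 6.02 above it. Then have the students divide the M+6 area by the total of both columns, multiply by 100, and compare the two temperatures.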